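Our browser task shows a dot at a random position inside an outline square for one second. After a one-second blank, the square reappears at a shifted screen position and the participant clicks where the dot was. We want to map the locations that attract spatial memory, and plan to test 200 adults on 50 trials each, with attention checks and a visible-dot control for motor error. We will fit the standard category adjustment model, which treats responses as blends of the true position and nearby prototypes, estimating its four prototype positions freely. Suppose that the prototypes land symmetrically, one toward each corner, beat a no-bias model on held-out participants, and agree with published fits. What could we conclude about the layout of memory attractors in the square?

Motor error and screen-based strategies could both produce systematic clicks without revealing anything about memory within the square. The visible-dot control measures the former, and shifting the square largely removes the value of holding the gaze or cursor in place. Occasional lapses should mostly add noise or a central pull, and with attention checks and 10,000 trials they are unlikely to create a cornerward pattern.

The larger difficulty is that the prototype positions are free but their number is fixed. Suppose that each corner really had two attractors, one on either side of the diagonal, or that weaker attractors lay along the edges. A model allowed only four would summarize each quadrant's pull with one compromise point. Because the square is symmetric, those points would still land symmetrically, one toward each corner. The expected result therefore follows from several quite different layouts.

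The validation does not separate these layouts. Beating a no-bias model requires capturing only some of the systematic error, and held-out participants would share whatever structure the model misses. Published fits using the same four-prototype assumption would inherit the same compromise. A larger sample would narrow the intervals around those points whether or not any attractor lies there.

Pooling adds a related ambiguity, since people with different attractors can average into a tidy pattern, and 50 trials each give only coarse individual maps. The pooled data are much richer, however, offering about 100 observations per cell on a ten-by-ten grid, enough to examine the average bias without assuming any prototypes.

The supportable conclusion is that memory shows a reproducible average bias consistent with attraction toward the corner regions. It almost certainly would not establish that there are exactly four attractors or that they sit at the fitted positions, although four may prove correct. Before claiming a layout, estimate a smooth map of error vectors, locate where they converge, and test whether it predicts held-out participants better than the four-prototype model.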